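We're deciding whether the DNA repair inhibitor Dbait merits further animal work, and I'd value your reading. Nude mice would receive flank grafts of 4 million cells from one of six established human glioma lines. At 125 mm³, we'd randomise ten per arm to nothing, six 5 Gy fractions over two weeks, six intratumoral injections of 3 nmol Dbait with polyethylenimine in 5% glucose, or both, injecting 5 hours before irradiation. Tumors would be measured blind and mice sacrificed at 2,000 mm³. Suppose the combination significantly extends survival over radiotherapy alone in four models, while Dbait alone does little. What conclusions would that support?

Let's start with the comparison that matters, which is the combination against radiotherapy alone. We have the same radiation in both arms, tumours randomised at the same size, and a drug that does little by itself. Longer survival here essentially means slower growth to 2,000 mm³, and seeing it in four of six models would be hard to put down to one peculiar line.

We should ask whether the injections could do this without Dbait's specific activity, since the radiotherapy arm gets no needle, glucose or polyethylenimine. The polymer can damage cells, and DNA complexes can stimulate the innate immunity that nude mice retain. But the Dbait-alone arm receives all of that and barely responds, which argues against substantial direct toxicity. The vehicle would have to be nearly inert alone yet appreciably enhance radiation across four models. We can't exclude that, but it is less likely than a repair inhibitor mattering once there are breaks to repair.

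Then we ask how far the result travels. Injecting a flank tumour bypasses the delivery problems of an infiltrating brain tumour, and tells us nothing about sensitizing normal brain. Established lines also represent patients' tumours imperfectly. Those are substantial limits on a clinical claim, but they are what further animal work would address, so they don't undermine this decision.

We would conclude that locally delivered Dbait with polyethylenimine improves the response to fractionated radiotherapy in most of these glioma xenografts, in a pattern consistent with radiosensitization, and that it merits further animal work. We wouldn't yet claim a proven mechanism, or call the other two models resistant on nonsignificance alone. Next we'd use orthotopic, preferably patient-derived models, include an inactive oligonucleotide with polyethylenimine plus radiation, and measure drug distribution and normal brain toxicity.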